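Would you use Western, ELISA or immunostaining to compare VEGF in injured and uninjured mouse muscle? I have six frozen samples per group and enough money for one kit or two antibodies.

I'd buy a mouse VEGF-A ELISA validated for tissue homogenates. It is sensitive enough for muscle, and twelve samples in duplicate fit on one plate with standards and a small pilot. VEGF Westerns are often faint and hard to interpret, while staining a secreted protein is difficult to quantify.

Powder 30 to 50 mg of each muscle while frozen, then homogenise in about ten volumes of a kit-compatible buffer with mild detergent and protease inhibitors. Spin at 12,000 g for ten minutes at 4°C and measure protein by BCA. Use a couple of strips to test one sample per group at 1:2, 1:5 and 1:10, including a spiked well, where recovery should be about 80 to 120%. Then run all twelve together.

Report pg per mg of protein, and record tissue weights too, because oedema and leaked plasma protein can shift both denominators after injury. Sample the same region each time, and check that the kit detects both VEGF120 and VEGF164.

Staining is the better choice if your real question is where VEGF sits relative to vessels, in which case buy VEGF and CD31 antibodies. Either way, keep a piece of each muscle for sectioning before you grind the rest.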